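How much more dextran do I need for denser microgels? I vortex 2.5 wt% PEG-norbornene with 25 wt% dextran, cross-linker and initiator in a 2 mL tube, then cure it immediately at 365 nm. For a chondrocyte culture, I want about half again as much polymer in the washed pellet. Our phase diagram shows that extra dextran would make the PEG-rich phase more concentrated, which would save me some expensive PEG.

Raise overall PEG instead, to around 5 wt% as a first try. The diagram describes equilibrium, but vortexing apparently blends the phases partway, and immediate curing locks that in. Pellet content therefore follows total PEG, less than proportionally, and extra dextran should do little to it. Make 2.5, 3.7 and 5% batches, staying well within the two-phase region and curing equally promptly. Measure identically packed, swollen pellets by thermogravimetry, fit a line with an intercept, and interpolate. The evidence is narrow, so include one extra-dextran batch at 2.5% as a check.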